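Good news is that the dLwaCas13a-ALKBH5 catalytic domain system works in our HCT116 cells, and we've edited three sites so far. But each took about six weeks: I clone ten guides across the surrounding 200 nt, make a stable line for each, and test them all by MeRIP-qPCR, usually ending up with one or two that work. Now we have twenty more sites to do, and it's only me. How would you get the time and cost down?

Clone only guides that cover the methylated A. With a short linker, your editor seems to have very little reach, so most of a 200 nt tiling is probably wasted. That may not hold at every site, so check whether your previous winners covered the A.

Also stop making a stable line for every guide, and replace MeRIP with SELECT for screening. That should bring a batch of sites down to two or three weeks.

1. Make one line expressing the editor, and check it with a proven guide. Cotransfecting editor and guide is a reasonable alternative if efficiency is high.
2. Confirm that all twenty sites are methylated, using SELECT on RNA from cells treated with DMSO or STM2457 (about 10 µM for 48 hours). This also validates your probes.
3. Start with two or three guides per site, each the reverse complement of a unique 28 nt window containing the A (position 0). Use −14 to +13 and shift the others a few bases, avoiding strong structure. Clone annealed oligos by Golden Gate in plates.
4. Transfect guides in 24-well plates and harvest at 48 to 72 hours, with a non-targeting and a proven guide in every batch.
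5. Screen by SELECT, normalising to a nearby unmodified A. Retest hits in triplicate with a catalytically dead (H204A) control, and design more guides only where all fail.

Pilot this on one finished site, using known good and bad guides, then do five to seven sites at a time. If transient editing is too weak, use lentiviral guides in selected pools. Save MeRIP for confirming winners, and stable lines for sites that need long experiments.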